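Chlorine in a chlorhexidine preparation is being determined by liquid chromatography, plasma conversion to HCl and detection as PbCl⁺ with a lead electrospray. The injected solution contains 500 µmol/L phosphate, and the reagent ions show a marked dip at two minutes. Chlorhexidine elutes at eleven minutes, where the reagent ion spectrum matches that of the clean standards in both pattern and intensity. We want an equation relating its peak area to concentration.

Peak area depends on the ions present while the analyte elutes. Write A = mCS, where m is the clean calibration slope, C is concentration and S is relative response.

If phosphate coelutes, a fraction f of the reagent ions survives, and the rest become PbH₂PO₄⁺, which probably retains a relative reactivity α. Then S ≈ f + α(1 − f), and dividing by f overcorrects.

Here the phosphate has passed and the reagent ions have fully recovered by eleven minutes. Therefore f = 1 and S = 1, whatever α is. Use the ordinary calibration, C = A/m, with blank-subtracted areas.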